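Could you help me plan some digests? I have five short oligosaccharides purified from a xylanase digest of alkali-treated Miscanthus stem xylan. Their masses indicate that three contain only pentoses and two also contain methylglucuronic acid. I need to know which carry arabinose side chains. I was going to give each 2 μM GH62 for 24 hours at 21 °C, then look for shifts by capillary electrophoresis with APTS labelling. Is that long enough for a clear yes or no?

The time is ample, but an unshifted peak will not mean no. GH62 can leave arabinose attached if a neighbouring xylose holds another arabinose or methylglucuronic acid, so any of your five could give a false negative. GH51 can reach those residues.

First, sketch the candidates, marking linkages, caps and occupied neighbours. Then set up three tubes per sample, containing GH62, GH51 or no enzyme. Treat standards with isolated and adjacent arabinoses in the same way. Labs have had mixed results with crowding, and these will show whether your enzymes are active and whether they differ as expected.

Compare each trace with its untreated partner, since migration does not count sugars. If both enzymes shift the peak, the arabinose is probably isolated. If only GH51 does, it is probably crowded. If neither does, it may be missing or capped, so try a GH3 known to remove xylose caps, though crowding could block that too.

Match fully debranched products to linear standards, remembering that two will still carry acid. Use tandem mass spectrometry or NMR to assign positions.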